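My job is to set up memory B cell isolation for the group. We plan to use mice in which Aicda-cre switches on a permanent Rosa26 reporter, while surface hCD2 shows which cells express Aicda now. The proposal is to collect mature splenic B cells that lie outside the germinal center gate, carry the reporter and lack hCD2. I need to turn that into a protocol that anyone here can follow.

What does the reporter actually tell me? It says that Cre once acted in a cell or its ancestor, but it doesn't say when. Immature B cells express a little Aicda, too little for hCD2 staining to show. In young, unimmunized BAC Aicda-cre/Rosa26-LacZ mice, nearly a tenth of splenic T2 cells are labeled, much like mature cells. So the label alone can't establish memory. Gating out CD93⁺ cells probably won't rescue it, since labeled transitional cells likely mature into labeled naive cells.

Results vary from lab to lab, and recombination depends on the floxed target, so my most important task is to measure our own background.

1. I'll take about three unimmunized mice with our driver and reporter, at our working age. A Cre-negative littermate will set the reporter threshold.

2. I'll record the labeled fraction of germinal center cells, of splenic CD93⁺ T2 cells (b), and of mature, hCD2⁻, non-germinal-center cells (f). The ratio b/f hints at how much of the labeled pool dates from development, but it is crude and unvalidated.

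3. If b is substantial, I'll make the proposed gate a parent gate. The first thing to try inside it is requiring IgG or IgA, or, for IgM⁺ cells outside the marginal zone gate, CD73, CD80 or PD-L2. I can't promise a purity or a recovery for that sort.

4. If we want evidence of enrichment, I'll sequence the JH4 intron and compare mutations per base with those in unlabeled and reporter⁺hCD2⁺ cells. That won't give purity, because even current expressers can be mostly unmutated.

The protocol will finish with a rule. With T2 labeling near zero and germinal centers well labeled, we keep the simple gate. With b approaching f, we demand separate evidence of memory and accept losing some real memory cells.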